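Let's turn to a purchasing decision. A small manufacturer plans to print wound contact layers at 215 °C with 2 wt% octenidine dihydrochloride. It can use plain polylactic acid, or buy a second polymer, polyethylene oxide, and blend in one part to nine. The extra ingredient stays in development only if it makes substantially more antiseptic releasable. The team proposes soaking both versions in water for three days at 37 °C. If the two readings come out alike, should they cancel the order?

They should hold on, because both materials release almost nothing in water. Put them in 2 wt% Tween 20, a surfactant, and they separate clearly. The plain polylactic acid print gives up about a tenth of its octenidine, while the blend gives up nearly all within three days. Water conceals the very advantage the company would be paying for.

So shake matched, weighed pieces in 20 mL of Tween solution for 72 hours at 37 °C, and compare concentration times volume divided by drug load. Run simulated wound fluid next to it. Even the blend yields only about a tenth or less to culture media, and it remains an open question whether Tween tells you what a wound gets.

Yes, at the back? "Do we actually know why it won't come out in water?"

Not for certain. Five minutes at 220 °C leaves the drug itself sparingly soluble in water, which probably contributes. Alternatively, the polymer could be holding it until Tween loosens things. Either way, base the order on the Tween comparison.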